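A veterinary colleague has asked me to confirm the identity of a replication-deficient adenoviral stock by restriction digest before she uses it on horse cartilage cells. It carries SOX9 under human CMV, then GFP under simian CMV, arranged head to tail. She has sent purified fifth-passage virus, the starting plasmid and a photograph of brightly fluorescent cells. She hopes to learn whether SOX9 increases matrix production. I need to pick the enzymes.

I need enzymes that cut SOX9 out separately. Human and simian CMV share only about 61% identity, yet recombination between them can remove nearly all of an intervening gene in three passages. GFP would survive, so her photograph cannot reassure me. How often this happens is poorly established. I will digest viral DNA and plasmid side by side, checking for extra bands and a faint SOX9 fragment relative to the backbone. Substantial loss means rebuilding with CMV plus an unrelated promoter, such as EF1α, and distinct polyadenylation signals, then repeating the digest.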